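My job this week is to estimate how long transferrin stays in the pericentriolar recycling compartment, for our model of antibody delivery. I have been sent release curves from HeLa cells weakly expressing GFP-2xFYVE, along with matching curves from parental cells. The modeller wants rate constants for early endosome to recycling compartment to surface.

Before fitting, I need to know that the middle compartment exists. By sequestering PI3P, 2xFYVE can scatter Rab11a much as Vps34 inhibition does, leaving release unchanged. I could get an excellent fit for a missing organelle, and weak expression doesn't exclude that.

The probe effect needs testing in HeLa. I'll request confocal stacks after a 45-minute transferrin load, stained for Rab11a and γ-tubulin, alongside parental and double C215S controls. If only the controls show a central, transferrin-filled Rab11a cluster, I'll estimate residence time from an imaging chase in probe-free cells.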